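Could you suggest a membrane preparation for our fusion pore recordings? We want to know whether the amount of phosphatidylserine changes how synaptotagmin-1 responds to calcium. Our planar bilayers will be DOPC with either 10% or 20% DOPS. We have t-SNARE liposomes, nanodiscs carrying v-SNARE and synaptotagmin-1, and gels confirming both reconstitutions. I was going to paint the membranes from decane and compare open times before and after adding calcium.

Your phosphatidylserine is DOPS, whose unsaturated chains let it dissolve in decane along with DOPC. Painting runs into trouble when a required lipid, such as saturated DPPS, stays undissolved and must be delivered from water instead. Neither of your mixtures has that problem, so paint as planned.

Evaporate the chloroform from each mixture, dissolve the film in decane, and brush it across the aperture. Confirm thinning by capacitance, fuse in your t-SNARE liposomes, and wait for a quiet baseline before adding nanodiscs. Use the same procedure for both DOPS levels.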